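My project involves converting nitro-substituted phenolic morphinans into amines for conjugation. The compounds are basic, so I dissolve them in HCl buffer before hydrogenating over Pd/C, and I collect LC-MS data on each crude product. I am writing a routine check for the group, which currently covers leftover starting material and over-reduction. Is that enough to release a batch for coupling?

Add a search for the monochlorinated amine, which your present check would miss. HCl can supply chlorine even during hydrogenation, probably to the phenol ring. In positive mode, extract the amine's [M+H]⁺ plus 33.96 and look for a coeluting partner two units higher, about a third as intense. The pair should normally elute apart from the target. Evidence exists for only one substrate, so measure each crude. Remove any chlorinated amine before coupling, because it can react too. To avoid it, hydrogenate the free bases using acetic acid instead of HCl.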